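# In some *Lithophyllum*, the same specimen shows regular crystallites in one tissue and irregular ones in another

A microscopic trait used to classify an organism can vary between its own tissues. In the free-living Mediterranean coralline algae *Lithophyllum racemus* and *L. pseudoracemus*, including tentatively identified material, this happens with primary crystallites, which form the outer calcified layer of the cell wall. By scanning electron microscopy of air-dried fractures, they are regular, packed rhomboidal plates in the hypothallus, the basal tissue. In the perithallus above it, they look like irregular, hard-to-recognise rhomboids or sometimes granules. Side walls of the surface epithallus often show irregular grains or rods, though sometimes recognisable rhomboids.

Rhomboidal plates, with a layer of radial rods further in, support placement in the subfamily Lithophylloideae. Scoring only a tissue with indistinct crystallites could therefore lead you to record a diagnostic trait as absent from a specimen that has it. Dissolution and recrystallization may blur the perithallial plates, or the tissues may simply fracture in ways that expose them differently.

Results differ between labs, so check the pattern in your own material. In a few identified specimens, image the walls between adjacent filaments in all three tissues, on the same fracture and at the same magnification. Score the images with the tissue labels hidden, and compare how often each tissue shows clear rhomboids.

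Where shapes are unclear, the hypothallus is the first thing to try, although it isn't established that scoring it improves classification. Look for secondary hypothallus, the prostrate cells growing over an old conceptacle (a reproductive chamber), where the plates are about 0.3–0.4 µm across. The original basal layer also shows rhomboids, but the evidence there is thinner. A fracture may expose neither tissue. Score the outer crystallites lying parallel to the cell membrane, rather than the radial rods. View the plates face-on, because edge-on they look like rods. Compare specimens using the same tissue, so that a tissue difference is not mistaken for a taxonomic one.

The pattern isn't established for other species, attached crusts or other preparations. The usual crystallite-based classification uses the walls of the epithallus and the meristem just beneath it, and rhomboidal plates are reported to dominate the epithallus in several other *Lithophyllum* species. By default, keep scoring those walls and accept clear rhomboids there. If you find only unclear shapes, look at the hypothallus before concluding that the specimen lacks rhomboidal plates.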